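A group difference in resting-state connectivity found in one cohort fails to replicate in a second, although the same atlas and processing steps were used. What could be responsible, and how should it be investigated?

The likeliest explanation is that the original effect was overestimated or a chance finding, and the replication was too small to detect what remains. Start by comparing the two effect sizes and confidence intervals, and test the group by cohort interaction. Significance in only one cohort doesn't establish that they disagree.

If the estimates really differ, check these in order:

- Motion may have affected the groups differently despite identical processing. Compare displacement and retained minutes by group in each cohort, then repeat with stricter censoring and motion-matched subsets. Similar means can hide different patterns of movement, so before dismissing motion, compare the traces' spikiness, frequency balance and autocorrelation, and see whether adjusting for several principal components of such features narrows the gap.

- The populations may differ in age, severity, medication or control recruitment. Reanalyse participants with overlapping characteristics.

- Acquisition may differ in scan length, coverage, scanner or eyes-open instructions. Compare signal quality in the relevant regions and equalise duration. ComBat can reduce scanner effects, but cannot separate scanner from diagnosis when the two coincide.

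- Implementation may differ in software defaults, atlas ordering or group coding. Running a few original participants through the second installation quickly tests the processing.

Also check whether the first result survives removing influential participants and changing the global signal treatment. If nothing explains the gap, report both estimates and a pooled one, treating the finding as unconfirmed. Any third study should be preregistered and powered for the smallest effect worth detecting, since the discovery estimate is probably inflated.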